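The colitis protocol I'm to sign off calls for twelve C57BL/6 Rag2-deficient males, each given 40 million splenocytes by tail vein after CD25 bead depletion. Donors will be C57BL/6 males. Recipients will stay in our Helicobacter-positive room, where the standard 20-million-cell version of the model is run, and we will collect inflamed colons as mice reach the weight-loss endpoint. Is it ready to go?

The usual fear is a colony too clean to support colitis, but these mice will live where the model already runs.

What holds my attention is that a mixed population is being doubled on the assumption that equal proportions mean equal behaviour. Living mixtures reorganise in the host. If an opposing population can establish itself only above some absolute number of founders, a bigger input can give a smaller response.

In this model that opposing population is known to be regulatory T cells. CD25 beads leave both B cells and CD25−Foxp3+ cells behind. With those present, 2–3 million conventional CD4 cells cause disease, whereas about 6 million rebuild regulation. Our dose lands near the higher figure, so I could wait months for endpoints in thriving mice, and then blame the beads.

It isn't ready, because going from 20 to 40 million depleted splenocytes can prevent colitis. I'll stain the inoculum for CD4, CD25, Foxp3 and a B cell marker, multiply each fraction by the viable count, and inject about 3 million CD4+CD25− cells, or roughly 20 million splenocytes. The threshold may differ between facilities, so any higher dose needs a pilot alongside that one. I'll also replace open-ended collection with histology around day 28, keeping the humane limits for mice that decline sooner.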